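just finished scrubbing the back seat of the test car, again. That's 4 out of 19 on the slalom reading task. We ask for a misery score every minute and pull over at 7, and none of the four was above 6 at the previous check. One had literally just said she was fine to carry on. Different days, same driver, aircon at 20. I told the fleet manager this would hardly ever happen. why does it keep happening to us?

Most likely your stopping point is too late. On the standard MISC, 7 is moderate nausea, and even the mild nausea of 6 leaves no dependable margin. Symptoms can creep up or level off, then avalanche to vomiting within 30 seconds, between your checks or while you pull over. Being "fine to carry on" counts for little, because volunteers want to help and can't see the surge coming. I'd stop at the first score of 5 or higher, or 4 if a clean car matters more than the data. These limits are unproven, so pilot them and keep recording after you stop. Once anyone reaches 3, ask every 20 to 30 seconds, and have them call out any change immediately.

Under-reporting is the next suspect. People often treat the scale as general discomfort out of ten, so brief them that any nausea at all is at least 6 and that they get paid in full whenever they stop. Drop the question about carrying on, and stop for pallor, cold sweat or repeated swallowing whatever the score.

The dose may also be too steep, since reading head down through a slalom is very provocative, especially near one full cycle every five seconds. Screen out the most susceptible with the MSSQ-Short and slow down. Over the same path, 15% less speed gives nearly 30% less lateral acceleration.

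To tell these apart, plot all 19 rating histories. If the four sat at 5 or 6 beforehand, it's the threshold. Jumps from 3 or below suggest under-reporting or very fast onset, so ask them when they first felt queasy. If most people climb within five minutes, it's the dose. Should it happen again after these changes, stop a point lower and analyse time to that score.

When you stop, get the reading away, eyes on the horizon and windows open, and wait ten minutes before driving back. Keep a sick bag in their hand and a waterproof cover on the seat. Give the fleet manager and your ethics committee the real rate and the new rules before the next run. If the study needs people to reach nausea, tell them and your volunteers to expect some vomiting.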